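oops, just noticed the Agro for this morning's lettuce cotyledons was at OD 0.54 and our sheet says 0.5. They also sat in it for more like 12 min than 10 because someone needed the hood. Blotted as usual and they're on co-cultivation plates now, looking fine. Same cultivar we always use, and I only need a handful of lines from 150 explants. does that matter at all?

No, neither matters. An OD of 0.54 is effectively the same as 0.5, and 12 minutes is well within the usual range for lettuce cotyledons. With 150 explants of a cultivar that works in your lab, your chances of getting a handful of lines are as good as ever.

Jot down the actual numbers and move them to selection on the usual day, with no extra washing or antibiotic. When shoots appear, keep track of which explant each came from so you know your lines are independent.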